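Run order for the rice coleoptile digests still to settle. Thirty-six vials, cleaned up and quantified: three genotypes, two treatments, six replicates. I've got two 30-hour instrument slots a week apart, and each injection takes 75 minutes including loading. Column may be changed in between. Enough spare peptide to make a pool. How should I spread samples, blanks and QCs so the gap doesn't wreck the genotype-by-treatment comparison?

Run three replicates of all six genotype and treatment combinations in each slot. Any week or column effect then falls equally on every group. Each slot holds 24 injections, so 18 samples leave six for controls and slack.

1. Pool equal peptide amounts from all 36 vials, enough for about 12 injections. Freeze single-use aliquots at -80°C along with the second week's samples.
2. Make six blocks, each containing one replicate of every combination. Assign three to each slot, balancing any preparation batches, and randomize within blocks.
3. In each slot, run a conditioning pool, a QC pool, the first block, a QC, the second and third blocks, a final QC and a blank. That takes 28 hours 45 minutes, leaving one injection for a rerun.
4. Keep the gradient, load and acquisition settings identical. If the column is changed, ask for the same type, conditioned before your slot. Check identifications, peak widths and intensity in the opening QC before committing samples.
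5. Search everything together and fit genotype, treatment, their interaction and slot. Use the QCs to assess drift, and avoid imputing proteins missing from an entire week.

If time runs short, drop the blank first, then the middle QC. Repeat any failed sample within its own slot to preserve the balance.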